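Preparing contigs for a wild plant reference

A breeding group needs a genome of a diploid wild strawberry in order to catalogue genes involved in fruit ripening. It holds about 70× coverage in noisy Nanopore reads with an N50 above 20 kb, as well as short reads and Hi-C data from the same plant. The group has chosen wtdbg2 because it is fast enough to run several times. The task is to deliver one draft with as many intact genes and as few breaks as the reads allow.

Ranking several runs and retaining the winner assumes that the others contain nothing new. However, ordinary and homopolymer-compressed k-mers can recover different genes and leave different breaks, probably by finding different overlaps. Combining the two assemblies can improve on both.

1. Assemble once with `-x ont -p 0 -k 17` and once with `-x ont -p 19 -k 0`. Try a minimum read length of `-L 15000`, reducing it if too little coverage survives.

2. Run BUSCO with the same settings on each, and compare the identifiers of the complete genes. This is the decisive step, since equal scores can represent different sets. The approximate maximum gain, in percentage points, is 100 × (genes complete only in the weaker draft) / (genes searched). Some of these genes may fail to transfer.

3. Align the drafts to find contigs that span each other's breaks. If the weaker one offers no genes and no joins, omit the merge.

4. Run quickmerge with the more complete draft as query. Begin with `-ml 10000` and an anchor cutoff, `-l`, near the N50 of the other draft.

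5. Evaluate the product and both inputs at the same polishing stage, because base errors lower BUSCO scores. Retain it if completeness and contiguity rise, duplication barely changes and total size remains credible. A higher N50 alone could reflect false joins.

6. Polish the retained draft, for example with three rounds of Racon and then three of Pilon with short reads. Purge haplotigs using cutoffs read from this plant's coverage histogram.

7. Check for missing or duplicated content with short-read k-mers. Scaffold with Hi-C, and correct misjoins visible in the contact map.

The evidence for this procedure is limited to one insect genome and does not cover high-accuracy long reads. Step 5 is therefore essential for a plant. Include a second assembler, such as Flye, in that comparison, since its unmerged output may be best.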